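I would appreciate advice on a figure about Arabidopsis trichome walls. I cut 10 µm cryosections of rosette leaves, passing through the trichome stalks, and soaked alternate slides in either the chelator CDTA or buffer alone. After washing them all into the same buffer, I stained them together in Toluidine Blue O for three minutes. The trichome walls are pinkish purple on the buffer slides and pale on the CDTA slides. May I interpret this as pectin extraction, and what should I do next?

Yes, extraction is the reasonable reading. Paleness after a brief stain is deceptive in whole trichomes released by gentle stirring, which should have about an hour in the dye, probably because it crosses their undamaged walls slowly. Your material is sectioned. The blade has exposed the wall interior on both sets of slides, so the customary few minutes are appropriate and you have no reason to lengthen them.

I would finish the figure as follows.

1. Keep your three-minute stain, with the same dye batch, pH and rinse for every slide.
2. Photograph comparable stalk regions under bright field with fixed illumination and exposure. Skip folded sections and those of uneven thickness.
3. Repeat with leaves from independent plants, and score coded slides so that you do not know the treatment.
4. Describe the result as reduced staining of acidic polysaccharides, consistent with pectin extraction by CDTA.

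The dye is neither quantitative nor specific to pectin. If you want to state how much was removed, add a chemical measurement, such as a uronic acid assay on treated and untreated trichome walls.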